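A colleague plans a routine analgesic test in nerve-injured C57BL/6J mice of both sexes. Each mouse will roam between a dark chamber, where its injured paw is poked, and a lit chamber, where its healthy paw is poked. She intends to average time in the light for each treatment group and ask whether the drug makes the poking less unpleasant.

These scores accumulate as mice repeatedly choose between chambers. Vehicle males increasingly choose the light, but females may show no detectable increase, so her average could dilute a drug effect.

She should plot the vehicle time courses by sex and calculate each mouse's shift: percent time in light in the last five minutes minus the first five. Without unstimulated injured controls, neither curve distinguishes avoidance from exploration or habituation. I recommend comparing drug and vehicle shifts wherever the mean vehicle shift's confidence interval lies above zero, and reporting any other sex as inconclusive.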